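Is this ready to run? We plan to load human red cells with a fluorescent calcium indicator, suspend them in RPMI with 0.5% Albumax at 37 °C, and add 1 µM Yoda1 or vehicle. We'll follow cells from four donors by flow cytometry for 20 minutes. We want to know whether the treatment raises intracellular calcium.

A short observation window always makes me pause, because anything that develops after it closes gets scored as absent. That does happen with this drug and medium. Dehydration, evident within 30 minutes in saline with 2 mM calcium, takes about 6 hours to become detectable in RPMI/Albumax, probably because the medium has less calcium. A 20-minute fragility test would miss it.

For that lag to mislead you, however, your answer would have to depend on water loss. You are asking about the calcium signal, which appears within minutes even in this medium. Whenever the cells eventually dehydrate, your answer stays the same. Run the 20 minutes as planned, and compare each donor's fluorescence with its vehicle control.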